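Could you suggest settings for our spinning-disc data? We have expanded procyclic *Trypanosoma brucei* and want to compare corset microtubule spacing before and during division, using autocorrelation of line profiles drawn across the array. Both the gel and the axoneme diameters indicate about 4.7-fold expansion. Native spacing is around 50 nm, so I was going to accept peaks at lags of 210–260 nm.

Widen the lags to about 190–470 nm and find the real repeat first. This corset usually appears near 300 nm, roughly sixfold expanded, so your range would probably exclude it. Parts of one cell can swell by different amounts, which means axonemes cannot calibrate the corset.

For each stage, examine about ten flat patches and confirm that the first strong peak beyond zero lag matches the visible stripes. Then centre your accepted lags on the measured mean, covering the variation. Quote period divided by native spacing alongside the gel factor.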